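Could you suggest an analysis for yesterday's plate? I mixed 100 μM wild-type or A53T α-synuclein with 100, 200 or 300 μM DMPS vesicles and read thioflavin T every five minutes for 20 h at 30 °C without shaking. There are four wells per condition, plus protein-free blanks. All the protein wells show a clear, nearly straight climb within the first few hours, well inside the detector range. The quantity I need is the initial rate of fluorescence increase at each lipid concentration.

A hasty line fitted through all 20 h would underestimate the initial rate wherever a trace has begun to bend, so choose the fitting window carefully. The recording itself is long enough.

Runs of 400–600 h become necessary when variants on DMPS are ranked by their eventual signal, or when a flat trace is taken to mean that a variant never aggregates. Slow variants can overtake wild type after a week or two. You are measuring initial rates, and every sample has already shown its initial climb. Nothing that happens later can alter that slope.

Subtract the matching blank and exclude the readings taken while the plate warmed up. Fit a straight line to the early linear portion of each well, using the same selection rule throughout, and shorten the window if the residuals curve. Plot the mean slope and its spread against DMPS concentration, then repeat with fresh protein and vesicles. Report the rates in fluorescence units per hour, since the two proteins may give different brightness for the same fibril mass.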